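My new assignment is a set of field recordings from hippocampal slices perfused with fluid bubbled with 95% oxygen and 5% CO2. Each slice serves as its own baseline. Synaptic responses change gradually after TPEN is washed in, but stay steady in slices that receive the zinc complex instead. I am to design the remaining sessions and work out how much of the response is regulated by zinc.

These traces arise as a permeant chelator enters heavily oxygenated tissue and collects whatever metals it can, while the electrode reports only the combined consequence. Oxygen lets TPEN take even well-buffered Cu(I), by converting the bound metal to Cu(II). The zinc complex is slow to release its zinc, so it collects little copper either. A steady trace is thus expected whichever metal matters, and I cannot yet call the difference a zinc component.

I will interleave slices from each animal across vehicle, TPEN, PSP-2, and PSP-2 bound to equimolar Cu(I). PSP-2 reaches the cell interior too, but selects Cu(I). Neurons need their own titration, so I will begin TPEN below 1 µM and check slice health with both PSP-2 forms.

The oxygen chemistry is established in buffer, and its extent in my slices is unknown, so I will have their metal content measured. A matching shift with PSP-2, lost on loading, would point to copper. No shift despite copper depletion would justify zinc imaging, with manganese and iron still open.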